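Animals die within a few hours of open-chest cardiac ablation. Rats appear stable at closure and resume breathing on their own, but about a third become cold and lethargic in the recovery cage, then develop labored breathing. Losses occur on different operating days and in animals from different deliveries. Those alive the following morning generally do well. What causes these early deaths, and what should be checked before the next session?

The likeliest cause is slow bleeding into the chest or residual pneumothorax, worsened by hypothermia. Necropsy any available carcasses before operating again.

1. Clot around the heart or lungs indicates bleeding. Watch the ablation site and internal thoracic vessels for five minutes before closing. Energized needles can stick and tear on withdrawal, so if you insert one for AV block, try a polished, blunt 0.8 mm tip on the surface, clear of the aorta. Results vary between labs, so pilot it first.
2. Air on pleural aspiration before opening suggests pneumothorax. Reinflate the lungs and evacuate the chest through a catheter at closure.
3. Wet lungs suggest heart failure from bradycardia or excessive injury. Record recovery ECGs, limit lesion size and consider temporary pacing.
4. A clean chest points toward arrhythmia, hypothermia or lingering anesthetic. Review doses and keep rectal temperature near 37°C.

Next session, provide oxygen, check animals every 15 minutes for the first several hours, and agree rescue and euthanasia criteria with your vet beforehand.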